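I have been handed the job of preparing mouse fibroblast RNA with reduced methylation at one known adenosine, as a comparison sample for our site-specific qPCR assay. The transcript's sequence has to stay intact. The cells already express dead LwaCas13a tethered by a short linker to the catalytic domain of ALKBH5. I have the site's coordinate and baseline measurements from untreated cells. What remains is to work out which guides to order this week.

I should order spacers that pair across the methylated A itself. I will take the reverse complement of a unique 28-nt stretch, from 14 bases upstream to 13 downstream, plus a shifted version that also spans it. My instinct was to leave the A unpaired, since ALKBH5 favours single strands, but this fusion can fail with a guide merely 3 nt off. Spacing borrowed from other Cas13 editors would mislead me. That boundary has little direct testing, so I will check it in these cells with one adjacent guide.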